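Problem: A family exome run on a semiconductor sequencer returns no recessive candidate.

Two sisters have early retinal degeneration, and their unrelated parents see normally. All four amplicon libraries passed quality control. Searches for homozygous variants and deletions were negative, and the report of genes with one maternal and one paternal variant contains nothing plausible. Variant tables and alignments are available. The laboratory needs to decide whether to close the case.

Possible cause: A parent's allele went uncalled. This instrument struggles with homopolymers, and a carrier reported as homozygous reference removes the gene from the report without warning. Filling in blank genotypes will not repair that error.

Remedy:

1. Turn off parental conditions and disease gene lists. Collect all genes where both sisters have the same two or more rare heterozygous coding or splice-region variants.
2. Add the parents' calls as annotations. Put maternal-paternal pairs on top, retaining pairs with a variant of unknown origin.
3. Open all four alignments at each such variant, even if genotype quality is high. Check depth, alternate reads, strands and adjacent indels.
4. Treat a parent whose reads resemble the daughters' as a probable carrier. Leave thinly covered sites open, and suspect an artifact if unrelated libraries show the same signal.
5. Exclude pairs on inheritance only with read support. Verify the rest by Sanger sequencing of the family, checking possible splice effects in RNA.

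The frequency of this fault is not established. Gauge it locally by counting convincing shared variants lacking a parental call, inside and outside repeats.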